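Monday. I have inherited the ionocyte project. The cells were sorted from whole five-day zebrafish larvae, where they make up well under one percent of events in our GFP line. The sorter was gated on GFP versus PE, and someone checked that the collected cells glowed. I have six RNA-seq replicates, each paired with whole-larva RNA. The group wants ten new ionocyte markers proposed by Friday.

My instinct is to drop stress genes and send the top ten. But these larvae have a working pancreas. Digestive cells could pass both fluorescence checks, through autofluorescence or faint reporter activity, in all six replicates.

Would a few matter? An exclusive gene's enrichment is about (s·x + b)/(r·x + b), where s and r are its cell type's shares of sorted and reference RNA, x is expression within that type, and b is background. Enormously expressed enzymes approach s/r. If pancreas supplied 4% of my sort and 0.2% of the reference, they would near twentyfold, while background would squash modest ionocyte transcripts towards one.

So I will label the leaders by tissue, set aside any digestive block, and flag genes that follow it across replicates. Next I will find established ionocyte-restricted genes and pick candidates down to their ranks, even hundreds deep.

Friday's list will be provisional until we do in situs on intact larvae, since qPCR on this RNA would repeat any contamination. I should propose spares, because many probes may be inconclusive.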